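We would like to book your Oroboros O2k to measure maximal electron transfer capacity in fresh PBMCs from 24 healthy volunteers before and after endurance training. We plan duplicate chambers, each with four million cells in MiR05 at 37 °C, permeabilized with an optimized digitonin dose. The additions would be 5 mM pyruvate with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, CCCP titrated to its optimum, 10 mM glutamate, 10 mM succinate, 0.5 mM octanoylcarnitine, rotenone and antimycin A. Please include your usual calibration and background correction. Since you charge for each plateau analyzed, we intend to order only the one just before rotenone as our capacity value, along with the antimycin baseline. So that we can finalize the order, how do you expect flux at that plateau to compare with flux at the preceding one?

The plateau just before rotenone is the one after octanoylcarnitine, so I am comparing it with uncoupled flux on pyruvate, malate, glutamate and succinate. On paper, adding fatty acid oxidation opens another route into the ubiquinone pool, and flux should hold or rise. That expectation is most reasonable in heart or skeletal muscle, which has a large capacity to oxidize fat. PBMCs have much less, and with complexes I and II already supplied, I see little room for gain.

I then have to consider what could push flux down. Octanoylcarnitine is an amphiphile, and 0.5 mM is a generous dose for a small amount of cell material already exposed to digitonin and CCCP. Its short chain and the albumin in MiR05 make outright membrane disruption unlikely. However, converting it to octanoyl-CoA uses matrix CoA, and if oxidation is slow, that could restrict the pyruvate and oxoglutarate dehydrogenases. This plateau also comes three additions after the CCCP optimum, and uncoupled respiration can sag with time. A substantial contribution from fat could hide these losses, whereas in PBMCs they may dominate.

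Your other steps don't settle this. Cytochrome c tests the outer membrane before either CCCP or octanoylcarnitine is present. Calibration and the antimycin baseline correct for background, but cannot restore inhibited flux, and duplicate chambers would share the same bias. Oxygen depletion worries me little with only four million PBMCs.

I therefore expect the plateau before rotenone to be about level with the preceding one or somewhat lower. I am fairly confident there will be no useful rise, and less sure how large any fall will be. Even a modest fall matters, because the value would no longer be maximal, and training could change fatty acid handling enough that the bias would not cancel between visits.

I would order the succinate plateau, just before octanoylcarnitine, as your capacity value, together with the antimycin baseline. As one precaution, have both plateaus analyzed in a few pilot runs to confirm that this choice misses no real increase.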